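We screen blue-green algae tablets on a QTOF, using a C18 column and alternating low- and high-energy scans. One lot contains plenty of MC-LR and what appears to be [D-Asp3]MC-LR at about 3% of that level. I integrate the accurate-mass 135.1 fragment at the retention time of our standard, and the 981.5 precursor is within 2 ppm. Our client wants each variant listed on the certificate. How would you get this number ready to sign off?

I would remeasure it using fragments that show where the methyl is absent. Material rich in MC-LR may contain dmAdda isomers, in which the Adda backbone is one methyl short. They can sit under your peak, and both their precursor and their 135.1 fragment have exactly the same mass as your analyte's. Neither your 2 ppm match nor a passing ratio to 213.1 excludes them. At your level, isomers equal to just 1% of MC-LR would make up about a third of the signal, assuming similar response.

Begin by running targeted MS/MS with 981.5 isolated in the quadrupole. Isolation matters because MC-LR itself yields several of the fragments you will inspect.

From those spectra, extract 539.3 as your quantifier and 375.2 as your qualifier, with 599.4 as further support. Calibrate against authentic [D-Asp3]MC-LR. These ions are fainter than 135.1, so find their quantitation limits in tablet extract, and use longer accumulation times or a more concentrated extract if necessary.

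Now overlay 553.3, 361.2 and 585.3. Moving the missing methyl to the Adda backbone shifts each of the three analyte fragments by 14 Da to these values. A common apex beneath your peak points to dmAdda. Call that identification tentative, since it rests on fragmentation without authentic standards.

Check the chromatography as well. [Dha7]MC-LR produces 539.3 too, and normally travels with MC-LR, so your slightly earlier peak must be separated from that position on your column.

Last, work out the concentration in the tablet extract three times, from 539.3, 375.2 and 135.1. Sign off the 539.3 figure when 375.2 agrees with it. Any excess from 135.1 suggests additional isomers. There is too little information on their usual levels to apply a fixed correction. If the selective ions are too weak to quantify, certify the 135.1 figure only as summed demethylated MC-LR isomers.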